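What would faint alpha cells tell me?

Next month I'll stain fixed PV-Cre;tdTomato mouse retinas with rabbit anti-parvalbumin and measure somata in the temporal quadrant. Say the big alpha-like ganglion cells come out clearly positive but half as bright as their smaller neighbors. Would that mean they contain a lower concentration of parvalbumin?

Best answer: It would show weaker labeling with that setup. Large ganglion cells in this tissue can be dim with a rabbit stain yet bright with a chicken one, and which is truer is unknown.

Co-stain reporter-free retina with two independent antibodies and well-separated dyes, then swap dyes in another piece to distinguish reagent from detection effects. Using unsaturated images and independently outlined cells, compare each stain's background-subtracted large-to-small ratio. Agreement supports lower expression. Until then, write "lower labeling intensity" and name your antibody and detection setup.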